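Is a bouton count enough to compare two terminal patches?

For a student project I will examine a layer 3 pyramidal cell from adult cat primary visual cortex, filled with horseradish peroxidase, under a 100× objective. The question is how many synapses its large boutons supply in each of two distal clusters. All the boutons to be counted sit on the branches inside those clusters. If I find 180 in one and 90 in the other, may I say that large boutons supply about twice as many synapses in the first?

Best answer: Yes. In this preparation almost all boutons within clusters form synapses, so the usual reading of about one synapse per bouton is right for your comparison.

Equating swellings with synapses goes wrong on a different part of these axons, the straight segments that connect the main axon to its distal clusters. When everything down to the tiniest swelling is counted there, only around half are synaptic. The others contain mitochondria without any vesicles, and a light microscope cannot show which ones have a synapse. That affects people who want to know how much output is delivered between clusters.

Your boutons are inside clusters, and they are large. It makes no difference to you whether position or size is the better guide to a synaptic swelling, since yours qualify on both grounds. Nothing from the connecting segments enters either side of your ratio.

Count as you planned. With those numbers, write that large boutons supply about 180 synapses in the first cluster and about 90 in the second, a ratio of two to one.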